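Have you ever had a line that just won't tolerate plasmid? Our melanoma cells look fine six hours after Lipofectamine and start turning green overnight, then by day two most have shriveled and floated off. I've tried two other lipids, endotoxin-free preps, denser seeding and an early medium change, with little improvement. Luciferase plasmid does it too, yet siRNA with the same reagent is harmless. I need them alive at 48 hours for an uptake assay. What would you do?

I'd add a pan-caspase inhibitor to your next transfection, since it can raise both survival and the fraction expressing. Some lines do tolerate plasmid badly, and your pattern suggests apoptosis triggered by sensing of cytosolic DNA. Two unrelated inserts kill, siRNA doesn't, and you've largely excluded endotoxin and the particular lipid, so a fourth reagent is unlikely to help.

Use Q-VD-OPh at 100 µM, added 20 minutes before the complexes and kept on through 48 hours, replacing it at any medium change. Your line may need less, so also try 10 and 30 µM and keep the lowest dose that works fully. Z-VAD-FMK at 20 to 100 µM will do if that's what you have, though it can push some lines into necroptosis. For the pilot, compare plasmid plus matched DMSO, plasmid plus Q-VD-OPh, and plasmid plus the STING inhibitor H-151 at about 1 µM, started an hour early. Rescue by H-151 would point to cGAS and STING, although many melanoma lines have lost that pathway, so failure wouldn't exclude a DNA response. Try each at your usual DNA dose and at half, without filler DNA, and count attached green cells per field, because percentages hide the losses.

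Before trusting the uptake data, check that the rescued cells exclude a viability dye and that the inhibitor doesn't alter uptake in untransfected cells. Blocking caspases can keep cells attached despite damaged mitochondria, which matters for energy-dependent transport. Include an identically treated empty vector control, and normalize to live cell number or protein. Coating with poly-D-lysine or collagen will also help you keep cells through the washes.

If rescue is poor or baseline uptake shifts, switch to modified mRNA, around 100 to 250 ng per well of a 24-well plate with an mRNA reagent. It avoids DNA sensing and expresses within hours, though you should check that your protein lasts to 48 hours. If you'll be running this assay for months, I'd make a lentiviral stable pool, which lets you measure uptake long after the delivery stress has passed.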